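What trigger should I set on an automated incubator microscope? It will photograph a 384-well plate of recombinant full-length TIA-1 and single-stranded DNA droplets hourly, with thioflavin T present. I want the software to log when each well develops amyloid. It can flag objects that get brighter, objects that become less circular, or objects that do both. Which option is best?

Use none of them. These droplets stain immediately and keep their shape and, by eye, their brightness while fibrils form, so your trigger may never fire. Software might detect modest brightening, but you would first have to show that it tracks an independent fibril measurement. Read whole-well fluorescence in a plate reader from mixing, alongside a dye-plus-DNA blank. Check fresh and aged material for new fibrils by negative-stain electron microscopy. For curves that clearly exceed the blank and plateau, log the time at which they reach halfway from baseline to plateau.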